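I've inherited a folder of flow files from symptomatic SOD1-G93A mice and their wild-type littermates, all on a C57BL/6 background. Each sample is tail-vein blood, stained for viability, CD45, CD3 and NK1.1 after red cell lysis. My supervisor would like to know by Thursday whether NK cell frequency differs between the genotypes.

First I check what went into the tubes. In diseased spinal cord, microglia and macrophages can carry NK1.1 and inflate an NK count. Findings on that vary between labs, so with cord I would check using lineage markers. These tubes hold blood, which contains neither microglia nor cord macrophages, and the ordinary gate is appropriate.

I'll select live CD45+ singlets with lymphocyte scatter, take the CD3−NK1.1+ percentage, and compare genotypes using one value per mouse. I'll report that as circulating NK cell frequency.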